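Living things use the same parts for several jobs, so a change intended to stop one often disturbs another.

The protein ATG2A, for instance, holds membranes together and passes lipids between them. Mutants labelled as defective in transfer can also grip poorly. When they fail to work in cells, transfer gets blame that may belong partly to grip.

Structural biologists meet this when imaging gB, a herpes simplex protein. They insert the amino acid proline to prevent its final shape, but lose its closed starting shape as well, probably because both need the same straight helix. In each case, the mutation's label tells only part of the story.

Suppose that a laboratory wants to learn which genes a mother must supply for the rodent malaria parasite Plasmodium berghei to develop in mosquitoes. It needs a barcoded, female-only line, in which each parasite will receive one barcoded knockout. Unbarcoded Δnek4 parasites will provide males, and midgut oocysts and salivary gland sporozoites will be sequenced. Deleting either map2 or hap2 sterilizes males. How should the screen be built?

"Female-only" is another such label. Male fertility is the intended casualty, like lipid transfer or the final shape, while the offspring's development must be spared, like grip or the starting shape. If it suffers, shifts caused by the parent line may be credited to the genes under study.

Only experience can say which deletion is safer, and it is still limited. The Δmap2 barcode makes up a steady half of reads in blood, but a smaller, highly variable share at both mosquito stages. Faulty sporozoite development is suspected.

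Start with Δhap2, therefore, and follow a pilot through to the glands. Unlike the protein examples, this needs no separate assay, because two barcodes per mutant predict a 50% background share throughout. Calculate that share for each replicate in blood, in midguts about 12 days after feeding, and in glands at 21 days. If it sinks or grows erratic in mosquitoes, change the female line before scaling up.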